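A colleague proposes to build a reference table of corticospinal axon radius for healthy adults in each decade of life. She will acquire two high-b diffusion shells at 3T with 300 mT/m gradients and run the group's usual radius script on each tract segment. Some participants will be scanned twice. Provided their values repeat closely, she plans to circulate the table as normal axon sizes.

Running one estimator and validating it by rescanning is customary, but a systematic error repeats along with everything else. In this tract, spherical-mean radii are typically around a tenth above spherical-variance radii, with little agreement between their along-tract profiles. Either would pass her repeatability test.

Changing the script to variance would not settle matters. That removes somas in simulated tissue, yet leaves both radii inflated by astrocytes and oligodendrocytes.

She should extract both from the same shells, using segment-averaged zeroth- and second-order norms from a sixth-order Rician harmonic fit. Only coherent segments with ample signal should enter the comparison, which needs paired tests and Lin's concordance. Before interpreting a difference, she should verify that the script recovers pure cylinders simulated with her protocol and noise, and that no parallel diffusivity within 2.0–2.6 µm²/ms erases it.

I recommend approval with one amendment: wherever the difference persists, the table should give both values under the heading "effective MR radius" and make no claim about what separates them.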